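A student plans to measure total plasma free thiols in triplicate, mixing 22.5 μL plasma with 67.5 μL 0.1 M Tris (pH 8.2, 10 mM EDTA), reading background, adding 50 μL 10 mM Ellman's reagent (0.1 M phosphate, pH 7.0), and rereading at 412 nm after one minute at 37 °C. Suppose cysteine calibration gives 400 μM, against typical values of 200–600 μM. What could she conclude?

The signal at 412 nm comes from the yellow thionitrobenzoate released when Ellman's reagent meets an accessible reduced thiol. In plasma, that is mostly albumin's Cys34, with a little from small thiols. Her 22.5 μL becomes 140 μL, so 400 μM in plasma gives about 64 μM product, or an absorbance of roughly 0.9 per centimetre. The reagent, at 3.6 mM, is in more than fiftyfold excess.

If there were no thiols, she would still see plasma colour and some absorbance from the reagent. The first reading accounts for the plasma, and the calibration intercept accounts for the reagent, provided the standards are treated identically. Adding reagent dilutes the plasma colour, but in a plate the longer light path compensates, while a fixed-path cuvette needs the usual 90/140 correction. Thiol-free plasma should therefore read near zero, with nothing likely to mimic 400 μM.

I also wondered whether one minute is enough, since albumin reacts more slowly than the cysteine standard and could be undercounted. That matters with dilute reagent in cool, neutral conditions. Here the reagent is concentrated and the mixture is warm and mildly alkaline. Even a rough rate constant of 20 per molar per second gives a half-time near ten seconds, so any shortfall should be small. It would take missing a third of the thiols for the true value to exceed the quoted range.

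She can conclude that the sample contains about 400 μM accessible free thiols, expressed as cysteine equivalents, which is within the typical range. This mainly reflects reduced albumin, so it is not a measure of free cysteine or glutathione, and it does not by itself exclude oxidative stress.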